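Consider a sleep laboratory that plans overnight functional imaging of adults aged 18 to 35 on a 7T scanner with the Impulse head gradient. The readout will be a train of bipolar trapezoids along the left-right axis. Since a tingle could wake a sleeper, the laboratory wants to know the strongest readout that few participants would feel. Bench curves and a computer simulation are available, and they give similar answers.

Left-right thresholds on this coil are much lower in the scanner than bench curves or simulations indicate, although the other axes roughly agree. Facial sensation begins about 40% below the bench value at a 300 µs rise time.

The laboratory should therefore find first-sensation amplitudes in the scanner, in awake adults aged 18 to 35, at the deepest head position it will use, verified on localizers. The limit belongs well below the median, which half of people feel. If the readout is then too slow, shift heads 2 cm footward to gain about 40 mT/m.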